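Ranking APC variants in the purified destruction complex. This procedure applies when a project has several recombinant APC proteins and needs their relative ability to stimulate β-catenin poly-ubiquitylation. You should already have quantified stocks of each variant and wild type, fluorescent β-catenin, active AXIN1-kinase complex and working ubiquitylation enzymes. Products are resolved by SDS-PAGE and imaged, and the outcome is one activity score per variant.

The essential step is to compare variants with GSK3 partly inhibited in every tube. Otherwise, AXIN1 and its kinases generate so much product that wild type adds little and weakened variants seem inactive.

1. Prepare 1 µM phosphatase-treated fluorescent β-catenin with 150 nM AXIN1-GSK3β-CK1α, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin. Supply APC at 200 nM, except in the reference tube. Dephosphorylated substrate makes the signal depend on the step that APC accelerates.

2. Pilot wild type and the reference with 0 to 20 µM CHIR-99021, equalizing DMSO. Add 5 mM ATP last, and stop aliquots after 15, 30 and 60 minutes. The reference loses activity more steeply, which is what separates the two.

3. Determine f, poly-ubiquitylated over total β-catenin, drawing the line just above the mono- and di-ubiquitylated bands. Scoring only long chains undercounts active APC. Avoid the ubiquitin channel, which includes free chains and APC conjugates.

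4. Fix the dose and time where f(wild type)/f(reference) peaks, with the reference quantifiable and substrate unexhausted. Anticipate roughly sixfold near 5 µM and 30 minutes, but let your pilot decide, as this optimum has had little testing. Dispense with inhibitor only if the ratio is already large without it.

5. Assay all variants, wild type and the reference under that condition in three independent experiments. Unequal doses would distort the ranking. New ATP or kinase concentrations require a new pilot, because they shift the degree of inhibition.

6. Include kinase-dead GSK3β, or leave out the AXIN1-kinase complex, as the negative control. Low-micromolar CHIR-99021 cannot fill this role against millimolar ATP.

7. Record [f(variant) − f(reference)]/[f(wild type) − f(reference)], so that zero means no stimulation and one means wild-type activity. Group close scores together.

8. Validate with a phosphodegron immunoblot and a 60-minute ranking, to show that scores reflect phosphorylation and hold over time.

9. Follow up normal scores in cells. Some defects, including loss of the β-catenin-inhibitory domain, are invisible in this mixture.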